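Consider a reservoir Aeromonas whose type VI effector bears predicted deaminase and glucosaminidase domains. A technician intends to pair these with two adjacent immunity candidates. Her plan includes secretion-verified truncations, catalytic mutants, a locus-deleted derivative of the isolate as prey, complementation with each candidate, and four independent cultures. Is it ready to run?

The controls examine the attacking side thoroughly, while the target's sensitivity is inferred from its genotype. Whenever that inference fails, a real activity is scored as absent, and its inhibitor is lost with it.

Here the wall-targeting glucosaminidase is the likelier casualty. Such a domain can be delivered in working order yet spare Aeromonas kin that have no immunity gene. Examples are few and the mechanism is unknown, but the outcome would be a consistent map containing half the locus.

Unless kin resolve both pairs, the plan needs a second species. She should establish that E. coli is susceptible to each domain, using periplasmic expression for the glucosaminidase. She should then put her constructs in a secreting attacker with no other antibacterial effectors, and test both species with neither, either or both candidates. Protection from a truncation by only one gene identifies a pair, and prey sensitive to both domains should need both genes against the full effector.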